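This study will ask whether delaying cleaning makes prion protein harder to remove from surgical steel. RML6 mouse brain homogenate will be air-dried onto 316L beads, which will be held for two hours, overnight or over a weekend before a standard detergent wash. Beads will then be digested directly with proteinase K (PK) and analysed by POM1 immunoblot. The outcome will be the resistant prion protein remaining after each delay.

**Outcome definition.** We will define resistant protein as signal that persists on infected beads while disappearing from matched uninfected beads. A fall in molecular weight will not be required. In this system, surviving protein gives weaker bands at the undigested positions, so demanding the conventional 6–8 kDa shift would exclude contaminated samples as digestion failures. Our definition separates infected from uninfected beads, although it has had no formal comparison with the conventional one.

**Samples.** Every delay will have infected and uninfected beads that share the same drying, holding and washing. Unwashed beads of both kinds will provide the starting reference. Each run will also include both homogenates, undried. All material will be blotted with and without PK, under the laboratory's prion containment procedures.

**Digestion.** Beads will receive 20 µL of phosphate-buffered saline containing 25 µg/mL PK and will be incubated for 30 minutes at 37°C and 1,100 rpm. Free homogenates will be digested in suspension.

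**Run acceptance.** We will make three checks before comparing delays.

1. Unwashed uninfected beads must give a strong signal without PK, and all uninfected beads must be blank with it. Remaining bands will be treated as incomplete digestion, because normal protein could then account for unshifted signal.
2. Free infected homogenate must shift. Failure of this check or the first will lead to an adjusted, repeated digestion.
3. Unwashed infected beads must retain signal after PK. If they are blank, we will examine coating and recovery before continuing.

**Measurement.** On unsaturated images, we will sum background-corrected signal over both the undigested and core positions. Each washed sample will be divided by the digested, unwashed infected reference from the same delay and blot.

**Reporting.** Blank lanes will be described as having no detectable resistant protein, with no claim about infectivity. In accepted runs, all surviving prion protein on infected beads will count as residual contamination and enter the comparison between delays.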